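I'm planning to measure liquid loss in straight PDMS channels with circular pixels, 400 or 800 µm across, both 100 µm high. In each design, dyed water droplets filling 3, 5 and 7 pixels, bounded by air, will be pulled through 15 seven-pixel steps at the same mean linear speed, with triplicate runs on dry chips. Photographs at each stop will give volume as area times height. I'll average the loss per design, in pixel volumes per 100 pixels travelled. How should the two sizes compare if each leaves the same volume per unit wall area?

I need to know what survives normalising by pixel volume. For a circular pixel, wall area divided by volume is 2/h + 4/d. The floor and ceiling term is identical in both designs, but the sidewall term is not, giving 0.030 per µm for the small pixels and 0.025 for the large ones, ignoring the connecting necks.

Could droplet length confound this? The droplets match in pixel count but are physically twice as long in the larger design. However, liquid is left behind at the receding meniscus, and each droplet has just one, passing over the same 105 pixels at the same mean speed. Length should matter little while the droplet remains intact, and comparing the 3, 5 and 7 pixel results would expose any dependence.

The larger design also takes twice as long to traverse, so evaporation might not cancel exactly. Its pixels hold four times the volume, though, and over runs of seconds to a few minutes I expect little effect.

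I therefore expect the 400 µm design to lose about 1.2 times as much as the 800 µm design, in pixel volumes per 100 pixels travelled. In absolute volume per pixel travelled, the larger design loses about 3.3 times as much.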